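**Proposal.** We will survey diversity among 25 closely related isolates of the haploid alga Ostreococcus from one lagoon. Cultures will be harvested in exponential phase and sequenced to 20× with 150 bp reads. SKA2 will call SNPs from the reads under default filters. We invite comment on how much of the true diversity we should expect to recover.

**Review.** Your estimate depends on a rigid acceptance criterion, and those exclude true cases with weak support. In drug-site mapping, requiring that excess drug displace a labelling probe can reject real sites, possibly because the probe holds on more tightly.

Your criterion is SKA2's minimum k-mer count of 5, and the casualties would be sparsely read variants. Bacterial alignments at 20× can retain well under half their SNPs. I suspect that your population would likewise appear misleadingly uniform.

Please derive the threshold with `ska cov`, including the lowest-depth cultures, and use it as `--min-count` in `ska build`. About 3 is likely, which recovers some 90% of bacterial SNPs. To establish recovery in this alga, cross-check several isolates by read mapping.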